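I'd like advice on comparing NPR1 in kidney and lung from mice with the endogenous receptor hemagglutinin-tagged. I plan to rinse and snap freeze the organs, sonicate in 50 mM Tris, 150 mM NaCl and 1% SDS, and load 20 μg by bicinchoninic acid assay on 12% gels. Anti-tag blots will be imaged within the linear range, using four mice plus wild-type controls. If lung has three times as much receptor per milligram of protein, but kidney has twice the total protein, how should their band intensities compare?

Loading a fixed mass of protein makes each band report receptor per unit of total protein. Each lane receives 20 μg however much the organ yielded, so kidney's larger total simply leaves you more lysate. The receptor carries the same tag in both tissues, 1% SDS should extract it well from each, and the bicinchoninic acid assay tolerates that detergent concentration.

The lung band should therefore be about three times as intense as the kidney band, at roughly 120–130 kDa. Blood retained in the lung could dilute its tissue protein somewhat, but that is already included if your threefold figure refers to protein in these rinsed organs. Your wild-type lanes will identify any nonspecific signal, and imaging in the linear range preserves the ratio.

Kidney's twofold greater protein content matters only if you want receptor per whole organ. On that basis, lung would contain 3 divided by 2, or about 1.5 times as much NPR1 as kidney.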